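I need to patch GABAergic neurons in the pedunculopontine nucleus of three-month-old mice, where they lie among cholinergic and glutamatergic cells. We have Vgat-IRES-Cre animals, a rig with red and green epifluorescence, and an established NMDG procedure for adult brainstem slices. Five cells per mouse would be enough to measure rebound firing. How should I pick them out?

Survival of adult brainstem tissue would be most people's first concern, but your slicing procedure covers that. The subtler issue is using a lifelong driver to identify a mature cell type. Developing neurons can express genes that they later silence, and an inherited Cre reporter makes those episodes permanently visible. With three types intermingled, you could end up attributing a cholinergic neighbor's rebound firing to GABAergic cells.

I can't say that this happens in your nucleus. In the basal forebrain, Vgat crosses can label a majority of cholinergic neurons, while adult virus largely spares them. ChAT crosses there generally perform as well as virus, so the outcome depends on the driver, and reports also differ between labs.

As you need few cells, incomplete viral coverage costs little. Adapt the forebrain procedure by injecting about 30 nl of hSyn-DIO-mCherry AAV at eight weeks, starting at a few times 10^12 genome copies per ml and piloting the serotype and coordinates. Four weeks later, check that red cells contain Vgat RNA and rarely stain for ChAT, and that Cre-negative littermates are essentially dark. Then record away from the needle track.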